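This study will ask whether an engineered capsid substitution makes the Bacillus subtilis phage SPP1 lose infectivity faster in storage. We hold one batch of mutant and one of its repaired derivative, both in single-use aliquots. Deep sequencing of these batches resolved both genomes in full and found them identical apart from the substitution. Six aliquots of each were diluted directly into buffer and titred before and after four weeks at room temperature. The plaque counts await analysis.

We will compare the two phages directly and treat the repaired derivative as a matched control. That would be unsafe if only the capsid gene had been checked, or if the stocks had been passaged repeatedly since sequencing. In those circumstances, even a pair from a trusted source can differ by a dozen or more protein-altering changes, and the working stocks need genome-wide comparison. Our aliquots come straight from batches that have had that comparison, so we plan no additional sequencing or reconstruction.

For each aliquot, we will calculate loss as log10(starting titre / final titre), averaging duplicate plates first. The effect estimate will be the mean mutant loss minus the mean control loss. We will plot all twelve values and give a 95% Welch confidence interval, with the aliquot as the unit of analysis.

An interval wholly above zero will be read as evidence that the substitution speeds loss of infectivity in these preparations under these conditions. If it spans zero, we will report the range of effects compatible with the counts.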